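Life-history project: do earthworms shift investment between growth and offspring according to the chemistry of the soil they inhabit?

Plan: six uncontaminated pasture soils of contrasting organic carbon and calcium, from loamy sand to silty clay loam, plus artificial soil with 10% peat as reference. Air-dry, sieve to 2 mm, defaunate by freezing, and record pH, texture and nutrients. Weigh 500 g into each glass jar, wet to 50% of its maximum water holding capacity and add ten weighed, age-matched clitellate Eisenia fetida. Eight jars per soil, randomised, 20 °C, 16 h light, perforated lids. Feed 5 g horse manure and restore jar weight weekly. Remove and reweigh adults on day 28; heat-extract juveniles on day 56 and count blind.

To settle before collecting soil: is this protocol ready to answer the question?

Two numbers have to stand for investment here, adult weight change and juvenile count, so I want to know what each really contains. Both reflect water supply as well as chemistry, since worms lose weight and lay fewer cocoons in dry soil. Does 50% of holding capacity make water equally available? Worms respond to suction, and fine pores hold water tightly. The percentage rule is adequate when every jar contains the same peat-based artificial soil. Natural soils tend to be too dry at that level, especially fine ones, and this series runs from loamy sand to silty clay loam. Water stress could therefore vary alongside carbon and calcium and pass for a shift in investment, while weekly rewetting would merely preserve it.

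The protocol needs one change. I would measure a retention curve for each sieved soil, packed as in the jars, and wet all seven to the same suction, about −40 hPa (pF 1.6). As a practical guide, that means roughly 55% of capacity for the artificial soil and 65–80% for the natural ones. Those become the jar weights to restore each week.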